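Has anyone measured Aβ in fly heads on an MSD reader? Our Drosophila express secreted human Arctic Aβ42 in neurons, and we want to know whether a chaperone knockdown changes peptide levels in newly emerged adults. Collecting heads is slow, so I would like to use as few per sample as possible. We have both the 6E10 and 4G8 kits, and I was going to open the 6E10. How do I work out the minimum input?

Open both, because the detector may change how many heads you need. It is tempting to dismiss 4G8 on the grounds that its epitope includes the Arctic position. Yet one changed residue need not prevent binding, and an intact epitope does not ensure low background or good access. In young Arctic knock-in mouse brain, 4G8 appears to be the more sensitive option. That is weakly documented and settles nothing for flies.

Make one large extract from flies of the intended age, split it, and run a twofold dilution series on each kit. Match the extraction buffer in the standards, and include spiked aliquots and extract from flies without the transgene. Keep the kit that quantifies Aβ42 from the fewest head equivalents while diluting linearly and recovering the spike. Then allow extra heads in case the knockdown lowers levels. Standard curves alone cannot make this choice.

Express the result as knockdown divided by control, where constant under-detection should cancel. To state picograms per head, calibrate against synthetic Arctic Aβ42.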